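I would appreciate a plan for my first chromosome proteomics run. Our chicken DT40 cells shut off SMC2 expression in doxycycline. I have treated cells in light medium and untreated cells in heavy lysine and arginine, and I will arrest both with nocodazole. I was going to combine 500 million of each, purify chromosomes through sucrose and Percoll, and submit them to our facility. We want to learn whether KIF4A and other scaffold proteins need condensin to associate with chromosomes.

A quick run of that design could tell you that nearly every chromosomal protein needs condensin, including the histones. Chromosomes lacking SMC2 seem to survive purification badly, so expect to recover only about half as many as from the controls in the same tube. Rescaling to H4 is an unreliable cure, perhaps because background proteins are recovered regardless and end up looking enriched.

The essential change is to mix after purification, using DNA as your measure.

1. Find a doxycycline exposure that still lets about 80% of cells reach mitosis. Some remaining SMC2 is a fair price for keeping nuclei out.
2. Run treated and untreated cells through identical but separate isolations. Pool roughly three preparations per condition, and grow additional treated cells to cover their losses.
3. Assay both pools with PicoGreen, diluting into the linear range. Do this before they meet SDS sample buffer.
4. Let the smaller pool set a target DNA mass m. Draw volume m/c from each, where c is its DNA concentration, and handle them together thereafter.
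5. Calculate R as light/heavy. When you have seen that all core histones sit close to one, remove the leftover mixing error with log2(R_protein/R_H4).

The other condensin subunits should now drop selectively, and you can judge KIF4A against a steady histone baseline. Should the histones stay uneven, repeat the DNA measurement and allow for a real change before trusting H4. Compare DNA yield per mitotic cell and micrococcal nuclease ladders too, since reduced yield with normal spacing suggests lost chromosomes.

Believe modest shifts only when fresh pools reproduce them, because the samples no longer share isolation errors. Fragility has been inferred in one cell line without direct measurement, and your ratios will cover only chromosomes that survive. Confirm the KIF4A result by imaging intact cells.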